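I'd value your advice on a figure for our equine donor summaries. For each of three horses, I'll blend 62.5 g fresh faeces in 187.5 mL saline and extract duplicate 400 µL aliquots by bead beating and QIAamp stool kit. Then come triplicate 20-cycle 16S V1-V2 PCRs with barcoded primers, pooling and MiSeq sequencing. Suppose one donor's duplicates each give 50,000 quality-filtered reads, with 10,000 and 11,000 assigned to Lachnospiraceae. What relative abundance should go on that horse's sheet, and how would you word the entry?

Stool kits were developed mainly for human faeces and rely on material that is rich in bacteria and can be sampled evenly. Bacterial abundance matters because reagent DNA can distort profiles when genuine template is scarce. Here each aliquot contains about 100 mg of faeces, holding roughly a billion bacteria or more. Shifting the result by one percentage point would require contaminant DNA equivalent to around ten million cells, far above ordinary kit background.

Even sampling is less assured, since horse faeces contain coarse fibre that pipetting can exclude along with its attached bacteria. However, blending 62.5 g averages out local variation and releases many attached cells, while bead beating helps lyse Lachnospiraceae. Some bias from recovery, primers and 16S copy number will be shared by both duplicates. That warrants describing the figure as a share of reads, but does not undermine a summary of identically processed donors.

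The duplicates give 20% and 22%, so the sheet should show 21%. A suitable entry is: "Lachnospiraceae accounted for 21% of quality-filtered 16S rRNA gene reads (V1-V2 region; mean of duplicate extractions from one faecal homogenate, 20% and 22%; 50,000 reads each)."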